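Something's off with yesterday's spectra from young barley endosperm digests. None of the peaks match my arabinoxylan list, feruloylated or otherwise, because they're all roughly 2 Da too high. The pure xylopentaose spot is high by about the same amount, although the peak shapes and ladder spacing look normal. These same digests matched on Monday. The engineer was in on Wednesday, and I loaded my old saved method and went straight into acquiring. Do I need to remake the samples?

No, keep the samples. This is almost certainly calibration, since the pure xylopentaose has shifted too. Your saved method probably loaded calibration constants that no longer apply after the engineer's visit.

- Recalibrate in the mode you use for samples, with a malto-oligosaccharide ladder or peptide mix spanning your mass range, spotted nearby.
- Check xylopentaose independently. Its monoisotopic sodium adduct should be at m/z 701.21.
- Reacquire one digest and, if it matches Monday's, save the method under a new name.

If calibration fails or the offset remains, try the engineer's latest method and ask whether voltages or timing were changed. If that method reads correctly, rebuild yours from it.

Yesterday's spectra can probably be rescued by recalibrating copies against three or more confidently assigned ladder peaks across the range. Avoid simply subtracting 2 Da, because the error usually varies with mass. A quick standard check at the start of each session will catch this next time.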